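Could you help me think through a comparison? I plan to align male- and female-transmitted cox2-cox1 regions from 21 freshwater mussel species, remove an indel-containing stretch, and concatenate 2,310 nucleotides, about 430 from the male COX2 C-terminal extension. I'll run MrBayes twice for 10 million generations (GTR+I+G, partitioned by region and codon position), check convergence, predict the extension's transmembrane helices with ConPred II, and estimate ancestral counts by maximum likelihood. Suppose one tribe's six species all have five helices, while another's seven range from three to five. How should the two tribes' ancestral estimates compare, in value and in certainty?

Maximum likelihood reconstruction weighs each possible ancestral helix count by how readily it would produce the observed counts, given the tree, its branch lengths and an estimated rate of change. Agreement among close relatives concentrates support on one state, while disagreement spreads it.

You might wonder about using the extension both to build the tree and to supply the character. It contributes only about 19% of the sites, though, and your partitioned model allows for differences in its evolution. The tree also rests on nucleotide substitutions, of which helix count is a very coarse reflection. To change this comparison, those sites would have to override much of the signal from nearly 1,900 others and substantially rearrange the tribes. That is unlikely, and reshuffling six species that all have five helices would make almost no difference.

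**The uniform tribe's ancestor should be reconstructed with five helices and strong support. The variable tribe's estimate should be less certain, and equal or lower in value.** It will lean towards three or four if its early-diverging lineages have those counts, but could be five if the lower counts are confined to nested branches. The range alone does not make four the answer.

Report the proportional likelihood of each count at both nodes. The pattern would indicate conservation of predicted helix number in one tribe and at least two changes within the other.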